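A small RNA hairpin can halt the transcription of a bacterial gene. Researchers flip its base pairs to eliminate a competing fold, expecting the hairpin itself to keep working. Sometimes, for reasons unknown, it doesn't. Keeping a part's recognised requirements intact is no guarantee that it survives an edit aimed elsewhere.

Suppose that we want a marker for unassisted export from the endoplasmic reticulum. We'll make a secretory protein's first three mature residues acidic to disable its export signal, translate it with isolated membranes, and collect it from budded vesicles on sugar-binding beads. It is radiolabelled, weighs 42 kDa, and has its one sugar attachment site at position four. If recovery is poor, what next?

Here too, something must keep working right beside a deliberate disruption, which may reach further than intended. The sugar site stands where the hairpin did, though no common mechanism is implied. Sugarless protein would escape the beads, making export seem more dependent on the signal than it is.

Acidic residues in that gap can prevent sugar attachment, although the site is intact and the signal peptide is cut normally. Laboratories see differing outcomes, so test yours before adding beads. Run protease-protected mutant beside a version whose acceptor asparagine is changed to glutamine, and digest with Endo H to strip sugars. If the two match and stay put while wild type drops to join them, collect every construct with an antibody instead, and compare export between sugar-free versions.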